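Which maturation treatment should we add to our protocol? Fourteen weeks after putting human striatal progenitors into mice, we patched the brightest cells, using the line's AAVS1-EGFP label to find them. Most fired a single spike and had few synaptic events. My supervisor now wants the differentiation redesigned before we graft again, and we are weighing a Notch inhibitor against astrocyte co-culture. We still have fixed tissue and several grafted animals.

First check that the protocol needs changing. Neurons can silence EGFP as they differentiate, even at AAVS1, so your brightest cells may be your least mature. Evidence for this is limited, but your tissue can test it.

Pick cells positive for human nuclear antigen and MAP2 without viewing green, then score whether their native EGFP would be visible at the rig. If many would be missed, patch dark cells in your remaining animals, fill them and verify human origin. Redesign only if the combined sample disappoints, remembering that human neurons mature slowly.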